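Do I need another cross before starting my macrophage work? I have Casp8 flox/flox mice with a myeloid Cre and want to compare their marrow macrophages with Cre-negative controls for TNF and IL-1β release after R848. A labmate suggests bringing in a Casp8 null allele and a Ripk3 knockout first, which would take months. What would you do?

Marrow of the genotype you already have can produce caspase-8-deficient macrophages without any necroptosis rescue. Not every lab gets the same result, and your construct or driver may behave differently, so test it before breeding.

Both crosses have drawbacks. Ripk3 deletion suppresses ATP-independent IL-1β release and some TNF responses, which are your readouts. A null allele usually helps deletion, yet flox/null marrow in L929 medium has failed here, possibly because early deletion favors escapers.

Take about three mice of each genotype. Split their marrow between your normal medium and DMEM with 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate, antibiotics and 100 ng/mL M-CSF. Replate on day 6 at 1.75 million per well in six-well plates. Next day, assess live yield, deletion by PCR and blot, and LDH with and without R848. Put 30 µM necrostatin-1 in side wells only.

If the protein remains, you don't have knockouts. If yield is poor or death is heavy, try the Ripk3 cross with matched controls. If the cells are plentiful, deleted and mostly alive, skip both crosses and verify each batch.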